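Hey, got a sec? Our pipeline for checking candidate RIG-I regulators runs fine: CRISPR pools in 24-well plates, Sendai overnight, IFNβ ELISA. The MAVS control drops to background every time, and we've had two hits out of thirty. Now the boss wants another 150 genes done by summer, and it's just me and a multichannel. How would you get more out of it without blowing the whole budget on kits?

I'd move to 96-well plates and replace the screening ELISA with an interferon reporter bioassay, saving the kits for hits.

- For human cells, use HEK-Blue IFN-α/β or an ISRE luciferase line, and for mouse use B16-Blue. With HEK-Blue, add 20 µl of supernatant to about 50,000 cells in 180 µl and develop the next day. Run two dilutions and an IFNβ standard curve.
- UV-treat the supernatants so that carried-over Sendai doesn't disturb the reporter cells, and check this with a virus-only well.
- Combine two or three guides per gene in one well, ordered ready-arrayed. Using the inner 60 wells, with six non-targeting, two MAVS and two uninfected controls, 150 genes fit on three plates per replicate, or nine for triplicates.
- Use a Sendai dose giving about half the maximum response, because MAVS dropping out doesn't prove you can see partial effects.
- Run resazurin on the remaining cells so that poor growth doesn't masquerade as a hit.

Pilot one plate with your two hits and a few negatives, comparing it with the ELISA. If they agree, screen in batches of 50 and freeze spare supernatant. At your current rate, expect about ten hits to confirm with individual guides.

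Wild-type Sendai can hide partial contributors, at least in mouse fibroblasts, though how often is unknown. Before scaling up, try your thirty pools with C- or V-deficient Sendai or transfected 5′-triphosphate dsRNA, and test spare supernatants for IL-6 to catch NF-κB defects. Add either to the screen if it reveals extra hits.

If you'd rather keep the ELISA, coat your own plates with a matched antibody pair, which costs much less than precoated kits.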